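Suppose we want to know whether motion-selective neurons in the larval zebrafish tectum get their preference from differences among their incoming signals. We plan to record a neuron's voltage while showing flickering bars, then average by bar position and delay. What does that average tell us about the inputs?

Assume that inputs add linearly, each with spatial profile Sᵢ and time course Tᵢ. The map is then M(x,t) = ΣSᵢ(x)Tᵢ(t). With shared timing, M = T(t)ΣSᵢ(x), which is untilted whatever the individual widths. Recovering those widths requires measuring each input.

This idealization doesn't itself generate selectivity, but in fuller retinal ganglion cell simulations, size or surround differences do, without distinctively marking the map. That warrants checking in tectum. Confirm that recordings of single inputs resolve differences beyond repeat variability, then map each under bar noise and regress width, surround and timing on position along the preferred axis.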